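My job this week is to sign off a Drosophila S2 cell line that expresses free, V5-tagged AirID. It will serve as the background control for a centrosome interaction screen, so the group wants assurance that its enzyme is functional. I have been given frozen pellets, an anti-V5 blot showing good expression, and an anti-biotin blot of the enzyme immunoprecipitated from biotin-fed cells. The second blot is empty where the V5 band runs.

I cannot fail the line on that blot. BioID or TurboID should label itself, and an AirID–bait fusion might, but active free AirID is expected to look blank. The evidence is thin and comes from other systems, so I will check our material directly. I will incubate freshly immunoprecipitated enzyme with biotin, ATP and an AviTag protein that runs clear of AirID and the antibody chains, and set up a no-enzyme reaction beside it. If the substrate gains biotin only when enzyme is present, I can report that the enzyme is catalytically active.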